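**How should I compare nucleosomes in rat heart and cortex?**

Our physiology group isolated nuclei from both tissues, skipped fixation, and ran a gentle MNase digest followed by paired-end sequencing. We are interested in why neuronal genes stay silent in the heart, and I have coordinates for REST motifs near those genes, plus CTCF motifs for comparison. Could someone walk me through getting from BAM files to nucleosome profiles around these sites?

**Best answer:** Your biggest decision is fragment length. In gently digested native chromatin, occupied REST and CTCF sites can produce central fragments of roughly 122–137 bp, sometimes reaching core size. An ordinary 130–200 bp selection could therefore turn a tissue difference in binding into an apparent difference in nucleosomes.

1. Extract two sets of reads. Use 162–188 bp for flanking nucleosomes, many of which still carry linker, and 122–137 bp for central protection. Leave 138–161 bp out, accepting that you lose the classic 147 bp fragments.

2. Test those boundaries. They come from one protocol and cell line, and results elsewhere are mixed. In the tissue with stronger binding, plot fragment length against midpoint distance from the motif. Put the nucleosome minimum above where the central cluster fades while keeping the flanks. A whole-genome histogram won't help, as these sites supply too few reads.

3. Confirm that the tissues were digested comparably, then use identical windows. For each set, count midpoints in 10 bp bins, smooth over three bins, and divide by the mean of the plotted region. This measures positioning rather than absolute occupancy.

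4. Inspect bound sites. You want short fragments peaking on the motif and long fragments forming arrays around a gap. The gap may still contain fragile nucleosomes that your filter excluded, particularly at CTCF sites.

5. Cluster sites on central signal in the more strongly bound tissue. Display both sets for those same clusters in heart and cortex, so that averages don't conceal subsets.

6. Do factor ChIP in each tissue and H3 ChIP after light and heavier digestion before labelling the central particle or claiming a factor is absent. Central H3 that declines with more digestion suggests fragile nucleosomes. Arrays alone cannot establish binding.

If you later crosslink or digest harder, derive the boundaries afresh. For genome-wide nucleosome calling, about 138–161 bp is still reasonable.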